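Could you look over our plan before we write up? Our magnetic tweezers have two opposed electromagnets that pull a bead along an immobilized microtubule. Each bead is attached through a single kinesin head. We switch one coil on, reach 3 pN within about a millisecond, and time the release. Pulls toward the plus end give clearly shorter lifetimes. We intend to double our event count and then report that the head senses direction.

Spend that time on slow ramps. Your switch loads the bond at thousands of pN/s, which might alter it and create the asymmetry. More events cannot fix that. The evidence comes from one dynein fragment, so check your own preparation. Raise the current so force climbs from zero at 5–6 pN/s. For each direction, calculate k(F) = r(F)p(F)/S(F), using measured loading rate r, rupture-force density p and surviving fraction S. Compare k at 3 pN with your inverse mean lifetimes. If they disagree, report the asymmetry as protocol dependent and vary the coil's rise time.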